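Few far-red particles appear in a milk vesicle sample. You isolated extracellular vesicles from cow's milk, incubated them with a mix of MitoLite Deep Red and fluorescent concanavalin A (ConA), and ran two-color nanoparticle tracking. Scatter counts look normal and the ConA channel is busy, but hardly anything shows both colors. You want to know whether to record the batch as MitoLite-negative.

Restain a fresh aliquot with MitoLite first, and hold back the ConA until later. When the two go in together, MitoLite detection can almost vanish even though they label different things, so your present reading cannot establish a negative. Blocked access and quenching are possible explanations, but neither is proven.

1. Find a concentration of each dye alone that is below saturation and gives a particle-free blank.
2. Split one preparation five ways: no dye, MitoLite only, ConA only, both at once, and both in sequence. Keep volumes, dye levels and each dye's contact time as similar as possible.
3. For the sequential tube, combine 10 µL of vesicles (about 1 × 10¹⁰ particles/mL in PBS) with 1 µL of MitoLite working solution. Leave it at room temperature, protected from light. Try one hour, as the optimum is unknown.
4. Without washing, pipette in 1 µL of ConA working solution. At about two hours overall, bring to 1 mL with PBS and record scatter and both fluorescence channels.
5. For each channel, calculate positive fraction = fluorescent concentration / scatter concentration, then retention = dual-stained fraction / single-stained fraction.
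6. Judge the batch against the MitoLite-only tube. Signal there that disappears with the mix indicates interference. Even sequential staining may lose up to a third of MitoLite positives. For losses beyond replicate spread, try a longer first incubation or less ConA.
7. Look for aggregation by comparing scatter sizes and counts with the undyed tube.
8. Treat an extra stained aliquot with 0.5% NP-40 for 30 minutes before dilution. Membrane-dependent colocalization should disappear. ConA signal often survives, and this glycan stain alone proves neither vesicle identity nor endoplasmic reticulum origin.
9. State double positives both as a share of MitoLite positives and as a share of ConA positives.

Support for this remedy is narrow, with no independent technique confirming it and no reported test of the reverse order. Let your retention values show whether it works for milk.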